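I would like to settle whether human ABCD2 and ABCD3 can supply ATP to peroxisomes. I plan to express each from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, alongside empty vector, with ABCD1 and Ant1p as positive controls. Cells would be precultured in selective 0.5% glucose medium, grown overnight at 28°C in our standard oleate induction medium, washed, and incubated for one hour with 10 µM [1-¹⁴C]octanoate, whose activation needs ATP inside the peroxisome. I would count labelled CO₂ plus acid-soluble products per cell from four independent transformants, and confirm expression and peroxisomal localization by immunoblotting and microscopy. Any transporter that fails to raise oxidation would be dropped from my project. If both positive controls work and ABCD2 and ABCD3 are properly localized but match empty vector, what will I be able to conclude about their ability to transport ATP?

Your readout depends on how much ATP is left for Faa2p to activate octanoate, which reflects consumption inside the peroxisome as well as supply. So we need to ask whether these proteins could deliver ATP and still leave none to spare.

Several ordinary explanations for a negative would be covered. Blots and microscopy address expression and targeting, four transformants make an odd clone unlikely, and rescue by Ant1p shows that the oxidation machinery works. Counting acid-soluble products also protects you against differences in how much label reaches CO₂.

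What bothers me is the overnight oleate. ABCD2 and ABCD3 can both carry long-chain acyl-CoAs such as oleoyl-CoA, so expressing them reopens a route you closed by deleting PXA1 and PXA2. To the extent that CoA is cleaved off during transport, the incoming fatty acid must be reactivated inside, using the same ATP and enzyme that octanoate needs. Its oxidation also ties up CoA. Washing removes external oleate but leaves stored lipid, which could keep competing with just 10 µM labelled octanoate. A transporter could therefore bring in ATP, promote its consumption, and look like empty vector.

Your positive controls do not exclude this. Ant1p imports no fatty acid, and ABCD1 favours very long chains, so it may bring in less oleate. Both could work while the masking falls mainly on your two candidates. I cannot say how large that effect would be, but it is plausible enough that I would not drop either on this result. You could conclude only that they do not restore octanoate oxidation in oleate-grown cells.

Fortunately, you can remove the competing substrate. The CTA1 promoter is derepressed on nonfermentable carbon sources, and peroxisomes persist without oleate, although expression and oxidation will be lower.

Make the deciding comparison in cells grown overnight on glycerol or ethanol, without oleate or Tween, and confirm that expression, localization and both positive controls hold up there. If ABCD2 and ABCD3 still match empty vector, it is reasonable to drop them as providing no detectable ATP supply in yeast, though that falls short of proving they cannot transport it.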